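Dear student,

It would be easy to blame the editing method when Vibrio natriegens yields no mutants lacking synthesis of the wall ingredient diaminopimelate. After all, the medium supplies the compound, and that rescues E. coli. But Vibrio possibly cannot import it, and so goes without amid plenty.

Likewise, gently detached Arabidopsis leaf hairs seem short of pectin after five minutes in Toluidine Blue, yet colour well within an hour. Their undamaged cells probably admit dye slowly. Both misreadings assume that whatever was supplied also arrived. Now consider your project.

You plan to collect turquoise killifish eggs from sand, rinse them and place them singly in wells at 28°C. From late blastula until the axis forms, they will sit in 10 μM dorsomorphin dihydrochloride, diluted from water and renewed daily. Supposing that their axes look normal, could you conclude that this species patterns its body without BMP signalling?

Your inference depends on a chemical crossing a protective layer, and cells that receive too little look just like cells that don't care. Your inhibitor stands where the nutrient and dye stood, with the tough chorion in its way. Normal axes could therefore conceal a real need for BMP.

For killifish this is only my suspicion. In zebrafish, one laboratory reports that this salt, at your dose, moderately dorsalizes naked embryos but does far less to intact ones, probably through poor entry. Zebrafish chorions should therefore come off first.

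Waiting longer, as with leaf hairs, could miss the sensitive stage. Instead, establish a removal method that your embryos tolerate, then split a batch into intact and dechorionated groups, each with drug or water. Include dechorionated zebrafish to check the stock, and confirm reduced phospho-Smad staining in the killifish before interpreting a normal axis.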